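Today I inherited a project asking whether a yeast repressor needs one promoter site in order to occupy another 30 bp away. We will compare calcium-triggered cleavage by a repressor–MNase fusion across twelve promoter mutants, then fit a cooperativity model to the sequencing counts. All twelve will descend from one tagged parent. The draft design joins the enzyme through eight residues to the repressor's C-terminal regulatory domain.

Every number in that model depends on the parent being able to cut. Those eight residues were presumably chosen to separate the two sites, but the regulatory domain could hold MNase too far from DNA. I might then build twelve strains with no signal, or mistake poor reach for low occupancy.

I am changing the parent to the established linker of about 33 residues, with triple FLAG intact. If its pattern is awkward, I will try an N-terminal fusion. Short linkers sometimes work, and the evidence covers few proteins, so the draft construct can be tested alongside it.

Nobody makes mutants until a gel shows calcium-dependent digestion. For an abundant factor, I expect a smear by about 2.5 minutes, with little from free nuclear MNase. Healthy colonies prove nothing about cutting.

Next I will choose a digestion time between 10 and 60 seconds, scale end counts by genome size over mapped fragments, and subtract equally scaled free MNase. Averaging isolated, oriented motifs will show which peaks belong to one site. Only then can losing a peak say anything about cooperativity.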